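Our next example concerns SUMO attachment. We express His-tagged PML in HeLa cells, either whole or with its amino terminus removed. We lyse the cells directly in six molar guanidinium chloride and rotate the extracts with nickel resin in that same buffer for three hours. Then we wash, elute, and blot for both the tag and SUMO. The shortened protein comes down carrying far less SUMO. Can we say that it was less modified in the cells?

You may remember that a truncated bait can be selectively degraded while the beads turn. That happens in native lysate, where proteasomes can keep working despite cold and the usual cocktail, and there you would give every sample MG-132 at twenty micrograms per milliliter. But look at our buffer. Six molar guanidinium unfolds the proteasome, leaving nothing to inhibit. So proceed normally. Subtract the background from untransfected cells, divide SUMO signal by recovered bait, and compare. If the ratio is reproducibly lower, the truncation was less modified.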